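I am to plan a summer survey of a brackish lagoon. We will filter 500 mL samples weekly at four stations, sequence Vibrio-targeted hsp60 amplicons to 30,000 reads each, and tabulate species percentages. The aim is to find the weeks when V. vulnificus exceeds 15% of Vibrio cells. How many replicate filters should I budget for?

Before counting filters, I should ask what they will converge on. My threshold is in cells, but my percentages come from copying many different sequences together. Some sequences are consistently recovered better than others, and every replicate inherits the same distortion.

Malaria histology has this trouble. A species-specific probe can miss parasites, possibly because their RNA is folded, so the better-detected species takes too large a share of the summed counts.

Logic won't tell me who gains in my PCR, but there is limited evidence for this marker: V. vulnificus and V. cholerae tend to read high, with a tenth of cells giving nearly a quarter of reads. Both carry hsp60 on each of their two chromosomes, which may contribute alongside primer affinity. I could flag a 10% week with beautifully tight error bars.

So I'll first budget for even and uneven mixtures of counted cells of our main species, processed from extraction onward. The even one gives each species' efficiency, read share divided by cell share. I'll divide field shares by those efficiencies and rescale to 100%, provided that this recovers the uneven mixtures. Then I'll choose replication from the scatter of corrected pilot samples, leaving weeks within calibration error of 15% undecided.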